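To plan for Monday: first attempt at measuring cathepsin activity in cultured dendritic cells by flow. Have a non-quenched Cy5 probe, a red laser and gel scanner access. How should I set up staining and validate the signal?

I'll label live cells and split each sample between flow and a gel, since a non-quenched probe fluoresces whether or not it has reacted, and dendritic cells readily pinocytose it. Assuming the probe is covalent, the gel will show what it labeled.

I'll start with 0.1, 0.3 and 1 µM probe for one hour at 37 °C, using a million cells per condition and keeping DMSO below 0.5%. Each dose gets a partner pretreated for an hour with 50 µM E-64d, kept present during labeling. I also need no-probe cells and single-stain controls.

After labeling, I'll wash twice, chase for 30 minutes in warm medium to release free probe, then Fc block and stain cold for CD11c, MHC II and viability. Cy5 goes in the APC channel, so I'll avoid APC and Cy5 tandems.

Half of each sample gets washed in PBS, lysed, boiled in reducing buffer and run on a 12% gel for Cy5 scanning. I'm looking for bands around 20 to 35 kDa that disappear with E-64d, alongside a drop in median fluorescence, and will use the dose with the best uninhibited to inhibited ratio. An E-64d-resistant band near 66 kDa is probably serum albumin, which these probes can label independently of the warhead, so I won't count it as activity. If the cathepsin bands disappear but the flow signal barely moves, I'll lower the dose, extend the chase and try serum-free labeling if albumin is prominent, then fall back on gel quantification or a quenched probe.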